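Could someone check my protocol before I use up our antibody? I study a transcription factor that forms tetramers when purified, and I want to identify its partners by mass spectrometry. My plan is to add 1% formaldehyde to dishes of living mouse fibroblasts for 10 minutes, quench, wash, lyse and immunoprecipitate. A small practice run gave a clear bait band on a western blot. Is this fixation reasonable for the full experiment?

Yes, keep it as written. That is a standard starting condition for capturing partners in cells.

The time to worry about 1% formaldehyde is when you add it to purified protein in solution. There it can clump molecules together and disrupt ordered assemblies within 10 minutes, so you would choose an NHS ester such as BS³, or fall back on a brief treatment at 0.1%.

Your formaldehyde goes onto living fibroblasts. Proteins tolerate it much better in that setting, probably because their crowded surroundings hold them in place. The limits for purified samples do not carry over, and cutting your dose tenfold could cost you weakly bound partners.

Fix every dish for the same 10 minutes, quench promptly and wash before lysis. Prepare independent biological replicates, each with a matched control IgG pull-down. Then reverse the cross-links, digest and rank proteins by their enrichment over the control. As with any such pull-down, a hit may be an indirect partner or a neighbor on chromatin, so confirm the ones you care about separately.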